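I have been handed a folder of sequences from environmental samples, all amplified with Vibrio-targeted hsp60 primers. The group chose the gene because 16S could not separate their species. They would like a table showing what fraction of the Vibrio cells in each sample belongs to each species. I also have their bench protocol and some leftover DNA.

My first impulse is to divide each species' reads by the total, but that would probably overstate *V. vulnificus* and *V. cholerae*. Either can turn a tenth of the cells into over a fifth of the reads. Both carry hsp60 on each chromosome. Still, I cannot just halve them, since primer affinity may matter and inflation shrinks when efficient amplifiers dominate.

I will remove non-Vibrio reads, classify against a reference containing both copies, and sum by species. Above all, I need the group to put even and uneven mixtures of counted cells through their protocol, extraction included. The even mixture gives me each efficiency, e = read share / cell share. I then divide sample read shares by their efficiencies and rescale to 100%. Recovering the uneven mixtures will be my test, and the misses will indicate my uncertainty.

Until then, I will label those two species as probable overestimates. The evidence for that direction is narrow, and our primers or strains could change or even reverse it.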